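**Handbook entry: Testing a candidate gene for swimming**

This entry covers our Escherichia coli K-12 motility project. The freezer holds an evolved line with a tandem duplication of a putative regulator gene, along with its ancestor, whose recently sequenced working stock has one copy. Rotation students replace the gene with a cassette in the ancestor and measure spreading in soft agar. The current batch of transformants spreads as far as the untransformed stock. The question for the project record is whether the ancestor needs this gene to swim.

Use the standard knockout workflow. Extra work is needed when a cassette can recombine with either of two repeats, since one knockout may dominate recovery while the copy behind the phenotype stays intact. These transformations use the ancestor, which offers a single target. There is no recovery ratio to measure and no duplication junction to test.

1. **Record the stock used and streak each transformant to single colonies.** Leftover parental cells could swim out from a mixed inoculum and disguise a defect.

2. **Keep two or three clones from separate transformations.** Agreement among independent clones makes it less likely that an incidental mutation explains the result. Dozens would add little, because every correct clone has the same replacement.

3. **Verify both cassette boundaries and loss of the coding sequence by PCR.** Resistance alone does not establish that the intended gene is gone. Run parental DNA alongside to show that the gene-specific reaction works.

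4. **Compare growth in liquid medium.** Spreading depends on growth as well as swimming, so a slow grower can look less motile than it is.

5. **Inoculate the mutants, the ancestor, and a nonmotile control into one batch of soft agar.** Moisture and agar concentration strongly affect spreading. The nonmotile strain shows what a real loss looks like that day.

6. **Measure diameters after a fixed incubation on at least three days.** Report the mutant-to-parent ratio with a confidence interval, so readers can see how small a defect you could have detected.

7. **Accept an unchanged result.** If verified mutants match their parent, record that the ancestor does not require the gene for swimming under these conditions. Name the strain in that statement, because the evolved line was not part of this experiment.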